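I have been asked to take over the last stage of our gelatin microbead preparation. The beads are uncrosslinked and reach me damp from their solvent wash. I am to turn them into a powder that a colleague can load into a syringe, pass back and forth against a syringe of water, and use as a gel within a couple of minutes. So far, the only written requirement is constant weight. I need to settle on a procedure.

What does this powder have to do? Shear only bonds bead surfaces that are already hydrated, and the mixing is brief, so water must get in almost at once. That makes drying my main decision. I would normally reach for high vacuum, but even unheated it slows wetting, and many early strokes would probably be spent on beads that cannot yet stick.

I will therefore leave a thin layer in ventilated air for 24 hours, at atmospheric pressure, 25 °C and about 25% relative humidity. Once the weight is steady, I will seal it, with no final pump-down.

The balance cannot tell me about wetting, so I will also check that 20 µL of water sinks into the powder in about a second. Any vacuum-dried stock I inherit gets a label saying to rest it in water for 60 minutes before mixing, since the loss is one of speed and soaking makes it up.

This guidance rests on one porcine type A gelatin, so I will confirm it by comparing rested and immediately mixed portions of ours.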